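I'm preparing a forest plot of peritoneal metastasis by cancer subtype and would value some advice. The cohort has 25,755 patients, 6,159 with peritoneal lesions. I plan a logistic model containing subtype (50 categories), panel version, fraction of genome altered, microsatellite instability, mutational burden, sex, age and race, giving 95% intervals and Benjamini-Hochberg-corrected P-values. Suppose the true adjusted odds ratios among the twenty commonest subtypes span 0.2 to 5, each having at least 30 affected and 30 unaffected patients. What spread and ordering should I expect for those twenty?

Expect estimates running from roughly 0.2 to 5, about 25-fold, in close to the true order, with some swaps between similar subtypes.

Overfitting would matter if events were scarce, but 6,159 events for roughly 60 parameters gives about 100 per parameter. Noisy estimates for rare subtypes will barely affect your twenty. Even with just 30 affected and 30 unaffected patients, the log odds ratio has a standard error of roughly 0.26, assuming a large reference group, against a true span of 3.2. That gives intervals of about 1.7-fold either way, narrower for larger subtypes. The extremes should comfortably survive Benjamini-Hochberg correction, while subtypes near 1 will generally have intervals crossing it.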